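A cell line can admit several viral envelope proteins yet resist VSV-G, the control expected to enter everything. Probably only that control's route is blocked. Dividing the other entry signals by its feeble one makes the line look exceptionally susceptible.

Protein interaction screens can err in the opposite direction. Each pair's light output is divided by the product of its proteins' expression signals, but background can grow more slowly than that product. Abundant pairs are penalised too heavily, and real partners sink down the ranking.

Both corrections assume behaviour that the reference does not show.

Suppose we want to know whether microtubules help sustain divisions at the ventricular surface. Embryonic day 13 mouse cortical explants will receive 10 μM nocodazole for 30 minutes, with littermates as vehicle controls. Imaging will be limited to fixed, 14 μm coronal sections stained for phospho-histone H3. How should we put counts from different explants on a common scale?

Any scale taken from treated tissue risks the same broken assumption.

| Case | Signal | Reference | Error |
|---|---|---|---|
| Entry | Test envelope | Weakened control | Too high |
| Binding | Light | High expression | Too low |
| Cortex | Mitoses | Lengthened surface | Too low |

Nocodazole can make the wall thinner and its apical surface 1.2–1.3 times longer. The resulting density loss, around 20%, is easily mistaken for failed nuclear migration. This may not hold in every lab, as results are mixed, so test it in yours.

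With fixed tissue, trace the curved surface between matched anatomical landmarks, because windows of set width hide expansion. Divide treated length by littermate control length, and multiply treated density by the result. Report raw density, expansion and corrected density, and base biological claims on the last.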